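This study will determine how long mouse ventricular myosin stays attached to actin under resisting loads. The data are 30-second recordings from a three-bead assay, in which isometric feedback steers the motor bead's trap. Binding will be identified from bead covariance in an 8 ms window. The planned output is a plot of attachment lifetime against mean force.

Binding lowers covariance, and feedback then loads the motor bead. During that hold, covariance may spike to unbound values without any release, dividing one lifetime into several. Dropping short fragments would leave the others truncated.

We will therefore first close every gap that meets two criteria: it spans less than two windows (16 ms), and motor-bead force stays away from baseline throughout. The second criterion protects real rebindings. The 16 ms event cutoff and all measurements will follow. Because the gap limit is a working rule, we will also refit with other limits.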